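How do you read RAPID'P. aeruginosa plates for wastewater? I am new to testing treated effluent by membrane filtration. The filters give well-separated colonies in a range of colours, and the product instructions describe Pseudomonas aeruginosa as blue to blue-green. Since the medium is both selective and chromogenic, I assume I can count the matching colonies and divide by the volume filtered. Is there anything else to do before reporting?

Yes, widen your colours and then restreak. Effluent P. aeruginosa usually carry a brown tinge, and colonies showing only blue or green are mostly other organisms.

Transfer all blue, green, brown and mixed colonies directly onto the same agar, without a membrane. After 21 ± 3 hours at 41.5 °C, count those that regrow in those colours. Expect roughly a quarter to drop out while nearly all real P. aeruginosa persist, which makes this an inexpensive confirmation. The evidence covers few sites, so verify your first batch by MALDI-TOF.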